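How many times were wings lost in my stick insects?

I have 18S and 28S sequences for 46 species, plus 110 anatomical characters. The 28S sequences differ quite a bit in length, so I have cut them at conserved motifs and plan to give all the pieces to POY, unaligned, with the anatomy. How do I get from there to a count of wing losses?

Best answer: Secure the tree before mapping losses. POY chooses alignment and tree together, so bases can slide to fit anatomy, even under equal costs. Lookalike wingless species could cluster, lowering your count while molecular disagreement disappears.

Align to rRNA secondary structure first. Load confidently homologous positions as prealigned, gaps included. Leave only ambiguous regions unaligned, each in its own fragment, and never pool different helices. Then search with anatomy and map wings.

Evidence for this approach is limited, so check that strong clades from the molecules alone survive combination.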